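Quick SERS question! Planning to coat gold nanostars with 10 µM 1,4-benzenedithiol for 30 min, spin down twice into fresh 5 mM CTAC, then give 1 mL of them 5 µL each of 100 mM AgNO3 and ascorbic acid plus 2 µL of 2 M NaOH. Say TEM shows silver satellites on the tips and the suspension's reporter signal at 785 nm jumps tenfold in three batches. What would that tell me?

The recipe supplies 0.5 µmol each of silver and ascorbic acid, a twofold excess of reducing equivalents, plus 4 µmol of hydroxide. Reduction should therefore be fast and essentially complete, and some free silver could nucleate.

Could that silver provide the gain? The initial reporter amounts to 10 nmol per mL, of which a typical nanostar suspension might bind roughly 1 nmol. Two washes, each leaving about 5%, would carry over only around 0.03 nmol, and bound thiol transfers slowly. To add nine times the original signal, this residue would need roughly 300 times the enhancement per molecule found on the stars. Isolated small silver particles resonate near 400 nm and enhance weakly at 785 nm, so this is implausible.

Aggregation could also raise the signal, but 5 mM CTAC is above its micelle concentration and should stabilise the particles against these few millimolar of added ions. An extinction spectrum would reveal substantial clumping as a long-wavelength tail.

At matched particle concentration, the result would show that satellite growth reproducibly boosts SERS, most likely by placing the dithiol in gold–silver junction hot spots. Tenfold is the suspension average, including any plasmon shift, so individual junctions may enhance considerably more.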